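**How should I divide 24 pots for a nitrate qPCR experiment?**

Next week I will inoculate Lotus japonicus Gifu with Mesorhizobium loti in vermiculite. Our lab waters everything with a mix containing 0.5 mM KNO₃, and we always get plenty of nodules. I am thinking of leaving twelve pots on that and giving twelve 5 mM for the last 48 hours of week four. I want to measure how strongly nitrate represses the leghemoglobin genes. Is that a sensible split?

**Best answer**

Leghemoglobin transcripts respond to nitrate at doses too low to hinder nodulation. Expect 48 hours at 0.5 mM to cost very roughly half, depending on the gene. Your controls could thus start out repressed, making the effect look about half its real size.

Leave nitrogen out of the mix from inoculation onward, since effective nodules will supply it. For the last 48 hours, make four sets of six pots: no addition, 0.5 mM KNO₃, 5 mM KNO₃ and 5 mM KCl. Compare each with the no-addition set, treating your usual concentration as a dose in its own right.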